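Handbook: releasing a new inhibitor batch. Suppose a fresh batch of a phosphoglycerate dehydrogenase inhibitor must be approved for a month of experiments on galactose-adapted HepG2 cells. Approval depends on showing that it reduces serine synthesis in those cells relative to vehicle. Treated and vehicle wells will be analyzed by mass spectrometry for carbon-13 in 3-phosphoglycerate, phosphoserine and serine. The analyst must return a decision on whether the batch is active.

1. Trial a [U-¹³C₆]glucose spike in the galactose medium, sampling unpulsed wells and 10- and 30-minute pulses. Glutamine may label the precursor too faintly to show inhibition clearly.
2. Calculate M+3 over summed M+0 to M+3, corrected for natural abundance.
3. Require strong, equal 3-phosphoglycerate labeling with drug and vehicle, and product labeling consistent with unpulsed pools, because the pulse is unproven here.
4. Adjust dose or timing for poor precursor labeling. For fading or conflicting pools, try shorter pulses or glutamine.
5. Approve the batch if both requirements hold and it lowers product labeling.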